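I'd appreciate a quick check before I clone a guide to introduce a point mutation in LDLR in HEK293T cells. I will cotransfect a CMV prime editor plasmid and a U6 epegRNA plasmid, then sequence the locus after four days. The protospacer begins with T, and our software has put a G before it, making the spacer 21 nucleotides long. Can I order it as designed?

Your cells will keep making both editor and guide from plasmids, and that decides it. An extra 5′ G is a concern when virus-like particles deliver a small, one-off supply of ribonucleoprotein, because nothing compensates for poorly loaded guide. With continuing expression, the extension is often tolerated and helps U6 transcription. Go ahead and order the 21-nucleotide spacer, transfect as planned, and report correctly edited reads lacking indels as a fraction of all aligned reads. There is no reason to redesign it in advance.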